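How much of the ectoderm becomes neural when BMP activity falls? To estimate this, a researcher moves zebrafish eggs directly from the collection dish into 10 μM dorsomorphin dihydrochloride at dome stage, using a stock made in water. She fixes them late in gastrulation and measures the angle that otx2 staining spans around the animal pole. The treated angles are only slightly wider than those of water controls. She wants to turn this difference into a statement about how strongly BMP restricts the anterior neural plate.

To a first approximation, the widening is W = k × a × C. Here C is the bath concentration, a is the fraction of that concentration reached at the cells, and k is the tissue's responsiveness. She wants k, but W/C gives only k × a. Poor access and an unresponsive tissue therefore look identical.

Her embryos kept their chorions, which reportedly weaken the effect of this salt greatly under these conditions, probably by lowering a. Increasing C risks off-target effects, so the remedy is to remove the suspected barrier.

She should digest the chorions of both groups at about 3 hours in 0.5 mg/mL pronase, stopping when the first ones give way. After three E3 rinses, the embryos stay submerged over thin agarose. They receive 10 μM drug or water at 4–4.3 hours and develop in darkness at 28°C until 85% epiboly. The new W describes moderate, partial inhibition.

No value of a is known, and the evidence is only qualitative, so the old angles cannot be corrected. Measuring W in intact and dechorionated halves of one clutch would test the chorion's contribution.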